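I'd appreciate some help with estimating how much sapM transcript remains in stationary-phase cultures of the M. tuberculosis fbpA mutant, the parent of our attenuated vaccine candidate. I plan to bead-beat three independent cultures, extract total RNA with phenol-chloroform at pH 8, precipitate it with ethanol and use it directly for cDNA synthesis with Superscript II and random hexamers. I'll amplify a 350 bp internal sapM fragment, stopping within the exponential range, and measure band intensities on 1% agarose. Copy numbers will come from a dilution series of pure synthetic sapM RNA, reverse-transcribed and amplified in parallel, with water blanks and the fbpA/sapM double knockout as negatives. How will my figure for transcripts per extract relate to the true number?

Your PCR will count any template carrying that 350 bp sequence, so it matters what else survives extraction. Bead-beating releases chromosomal DNA, and at pH 8 it stays in the aqueous phase with the RNA, whereas acidic phenol would remove most of it. Ethanol precipitates both, and you have no DNase step. The fbpA mutant retains sapM, so its DNA gives the same band as cDNA.

To be negligible, gene copies would need to be well below cDNA copies. Here every lysed cell contributes at least one chromosome, while a modestly expressed stationary-phase transcript may average roughly one copy per cell or fewer, only some of which is reverse-transcribed. Your controls won't reveal this, because the water and double knockout lack the target, and the synthetic standard contains no chromosomal DNA. Less efficient reverse transcription in the extracts could pull the figure down, but is unlikely to offset this much extra template.

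Your figure will therefore overestimate the true number, plausibly severalfold or more, and you could get a convincing band with no transcript at all. Extract with acidic phenol, treat with DNase, and run each sample without reverse transcriptase. Use the standard curve once those reactions are blank or negligible.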